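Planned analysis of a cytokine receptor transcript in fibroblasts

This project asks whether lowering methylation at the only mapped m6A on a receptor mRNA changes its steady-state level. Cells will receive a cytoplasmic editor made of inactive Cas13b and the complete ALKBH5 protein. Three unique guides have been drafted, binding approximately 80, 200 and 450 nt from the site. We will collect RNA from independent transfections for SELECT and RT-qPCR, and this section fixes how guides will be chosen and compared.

The three guides will be used as drafted. Spacers need to cover the methylated base when the editor is dLwaCas13a with a short linker to the isolated ALKBH5 catalytic domain, whose reach appears extremely narrow. Our editor carries the whole enzyme on dCas13b, a design reported to work at distances up to a few kilobases. That restriction does not apply, and ordinary flanking placement is appropriate.

For each guide, we will subtract the SELECT Ct at an unmethylated position on the transcript from the Ct at the target. Subtracting the corresponding difference in non-targeting cells gives ΔΔCt, and 2^(−ΔΔCt) gives relative product. Values above one indicate demethylation. Since efficiency varies between guides, they will be ranked by this measurement.

Receptor mRNA abundance will then be compared between each effective guide and the non-targeting control. The same guides will be run with a catalytically inactive fusion to account for binding alone. We will attribute a change in abundance to demethylation where it accompanies increased SELECT product and exceeds any change with the inactive protein.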